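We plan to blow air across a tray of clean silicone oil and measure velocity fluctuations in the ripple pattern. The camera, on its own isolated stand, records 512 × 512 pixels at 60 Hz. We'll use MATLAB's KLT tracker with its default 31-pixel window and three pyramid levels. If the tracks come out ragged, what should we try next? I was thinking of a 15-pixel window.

Blower vibration is the usual suspect, but your camera is isolated from it. I'd look at what the tracker has to recognise: features that resemble their neighbours and keep changing shape. A small sample of such a pattern can probably match a neighbour better than its own altered self, especially when the search reaches far.

Your oil ripples offer those rival matches, so I suspect that 15 pixels would add false jumps, which you would read as stronger fluctuations.

On rippling water, even the default window can jump, and the remedy is to enlarge it greatly. Try 129 × 129 pixels with one pyramid level. Allow about 8 pixels of forward-backward error, since a strict limit can reject most water tracks. These are rough settings, untested on oil, so run a short clip at 31, 65 and 129 pixels. Overlay the tracks, count isolated velocity spikes and surviving tracks, and accept a smaller window only if jumps stay equally rare.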